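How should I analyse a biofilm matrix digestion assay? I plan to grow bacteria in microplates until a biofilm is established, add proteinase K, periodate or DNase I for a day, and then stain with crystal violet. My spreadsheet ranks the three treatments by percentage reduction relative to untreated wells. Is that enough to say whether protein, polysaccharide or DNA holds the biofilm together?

The most important change is to allow for increases. Your signal depends both on how much biomass remains and on how readily it takes up dye. Protease or periodate can raise it, possibly by leaving a looser layer that still clings to the plastic. DNase may give the only decrease, even with a two-day-old lactic acid bacterial biofilm in salty spent medium. Support for this pattern is limited, and plenty of strains are dispersed by the other two reagents, so work it out for yours.

1. Extract matrix from density-matched biofilm and planktonic cells using cation exchange resin. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar signals hint at ordinary surface protein, so protease might not lower staining and DNA deserves attention.

2. Run a growth time course and stain spare wells at the moment of dosing. If biomass is still rising, a day of treatment tests development as well as removal.

3. Prepare a control with each reagent's complete buffer, plus cell-free blanks. Look especially for SDS in the protease stock, because it can bind crystal violet.

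4. Take pictures before dissolving the dye. A wider stained patch may indicate rearrangement.

5. Replace percentage reduction with R = (treated absorbance − its blank)/(buffer control absorbance − its blank), and use a two-sided test.

When R is below one, the target probably helps retain or build biomass. When it is near one, draw no conclusion until you have shown that the reagent works in your medium. When it is above one, you have established neither growth nor absence of the target. Follow up with attached cell counts or confocal biovolume. Equal or lower biomass points to altered dye binding, whereas higher biomass points to growth or better retention during washing.

Report your timing too, since dosing at inoculation or briefly treating washed biofilms may give another pattern.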